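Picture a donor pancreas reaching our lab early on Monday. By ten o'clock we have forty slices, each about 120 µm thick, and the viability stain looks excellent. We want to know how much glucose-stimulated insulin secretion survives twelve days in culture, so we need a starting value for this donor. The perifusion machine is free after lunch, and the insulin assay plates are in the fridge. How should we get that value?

A run this afternoon would probably understate the donor's function, and dividing by it would flatter day twelve. You might even conclude that culture improves the tissue. Cutting temporarily blunts the glucose response, probably through stress, and a few hours of washing do not appear to restore it. So take your baseline tomorrow, after about 24 hours of recovery. For shipped slices, count from arrival.

Recovery needs oxygen, and slices submerged in transwells risk becoming anoxic at the core overnight. Use 35 mm dishes with a gas-permeable perfluorocarbon base, coated with collagen and fibronectin. Each takes up to three slices and 1 mL of medium. BrainPhys works, with 5.5 mM final glucose, 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. Because pancreas digests itself, add 100 µg/mL soybean trypsin inhibitor and 10 µg/mL each of aprotinin and chymostatin. Keep the dishes humidified at 30 °C in atmospheric oxygen, and change the medium every 8–12 hours.

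On Tuesday, shake the slices for 60–90 minutes at 37 °C in Krebs buffer with 3 mM glucose. Load three or four per chamber and flush with that warm buffer at 100 µL/min for 90 minutes. Then collect one-minute fractions through 3 mM glucose, 16.7 mM glucose, low glucose again and 30 mM KCl.

Divide each fraction's insulin by mean basal insulin. That is your stimulation index, and you will compare the area under its curve with the same donor's area on day twelve. Look for a steady baseline and clear responses to both stimuli, although you may not see two phases. Read the absolute values too, because basal leakage lowers the index.

The evidence here is thin. We don't know that 24 hours is best or that it reproduces secretion in the body. You can check the effect by dividing consecutive slices between Monday and Tuesday runs.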